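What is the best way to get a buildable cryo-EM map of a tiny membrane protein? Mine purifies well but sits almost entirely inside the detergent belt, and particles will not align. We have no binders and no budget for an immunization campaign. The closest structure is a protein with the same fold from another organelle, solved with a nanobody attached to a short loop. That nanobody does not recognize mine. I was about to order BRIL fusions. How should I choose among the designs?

You may be able to make your protein bind that nanobody by giving it the relative's loop, and I would try this first. What limits resolution is how rigidly the marker is attached. A BRIL junction can look like an unbroken helix in a prediction and still flex, producing a beautiful Fab on a smeared target. A transplanted epitope can be stiff enough for side-chain detail.

Start with the donor structure. The nanobody should contact mainly one loop, and the different organelle does not matter. Your own loop should be about as long, poorly conserved and safe to mutate. An epitope spread over several loops, or a loop with a functional role, rules this out and makes BRIL the sensible choice.

Next, overlay the donor complex on your model and exchange the complete epitope segment, on the order of 20 residues. Put the joins where the two backbones match, with the helices in register. Do not insert linkers, which invite motion. Then inspect the surroundings, particularly just beyond the joins, and install the donor's residues wherever they brace the loop or meet the nanobody.

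A nanobody alone is small, so enlarge it with NabFab, a Fab that recognizes nanobody frameworks. Take the Fab-contacting residues from a compatible scaffold such as TC-Nb4, trim the amino terminus if necessary, and preserve every antigen contact.

Purify your chimera, for example in undecyl maltoside, and combine it with the modified nanobody, NabFab and the anti-Fab nanobody that braces the Fab elbow. Freeze only after all four run together on size exclusion.

Support for this strategy is thin beyond the SLC25 carrier fold and limited even there. Measure expression and activity alongside wild type, and assess a small dataset by the detail in your own helices. Any map made with another marker can help confirm the conformation. Draw no biological conclusions from the swapped loop.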